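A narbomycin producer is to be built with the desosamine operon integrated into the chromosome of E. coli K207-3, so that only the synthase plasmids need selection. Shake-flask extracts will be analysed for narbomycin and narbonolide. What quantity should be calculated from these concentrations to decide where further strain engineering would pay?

Complete glycosylation can coexist with a roughly thirtyfold loss of molar polyketide output once E. coli carries the desosamine pathway. A useful statistic must therefore respond to the amount made.

Let M and L be the molar concentrations of macrolide and unglycosylated lactone. Conversion is M/(M + L). Multiplying both concentrations by any factor k leaves this fraction unchanged, so it cannot register a loss.

Finding k requires an outside reference. Grow the same synthase strain without the integrated operon, under identical selection, and call its narbonolide concentration L₀. Then

k = (M + L)/L₀.

Use a separate standard for each compound, and check extraction recovery and cell density. A small k measures the shortfall without explaining it.

If L₀ is negligible, repair the synthase first. If L₀ is substantial and k is near one, improve the synthase when L is absent, or sugar supply and transfer when it remains.

Deleting host pathways that share the TDP-sugar precursor raises depressed titres more than tenfold, and works with a chromosomal operon too. Thus, when k is far below one, inactivate rmlC, wecD, wecE, vioA and vioB regardless of conversion, and keep the edits if M rises above the parent's.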